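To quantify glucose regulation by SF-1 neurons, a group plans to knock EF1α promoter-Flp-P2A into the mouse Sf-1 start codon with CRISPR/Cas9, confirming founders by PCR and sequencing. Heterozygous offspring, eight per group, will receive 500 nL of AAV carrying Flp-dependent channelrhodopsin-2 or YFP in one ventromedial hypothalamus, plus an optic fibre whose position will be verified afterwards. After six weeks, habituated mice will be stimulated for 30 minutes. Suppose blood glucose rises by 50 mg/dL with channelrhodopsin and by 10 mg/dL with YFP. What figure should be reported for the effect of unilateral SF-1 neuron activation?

Your subtraction gives 40 mg/dL, with YFP accounting for surgery, handling and light. To attribute that to SF-1 neurons, though, we need to follow where Flp is made. The cassette brings its own EF1α promoter, which is broadly active, so placing it at the Sf-1 start codon doesn't restrict it to SF-1 cells. Every cell carries it, and even a little Flp can switch on the viral construct. Sequencing would confirm the insertion without revealing this.

A 500 nL injection will reach SF-1-negative neurons within the ventromedial hypothalamus and probably neighbouring arcuate and dorsomedial neurons, which also influence glucose. Fibre placement limits the illuminated region but can't select cell types. The locus might silence EF1α in some cells, but it would have to do so almost completely to rescue specificity. The P2A also means SF-1 itself could be expressed ectopically, disturbing development or physiology in both groups.

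I wouldn't report any figure as SF-1-specific. The 40 mg/dL is the net effect of unilaterally stimulating transduced neurons in and around the nucleus in this line. Remove EF1α so the endogenous promoter drives Flp, or use an established Sf-1-Cre line with Cre-dependent virus, and confirm overlap with SF-1 before repeating.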